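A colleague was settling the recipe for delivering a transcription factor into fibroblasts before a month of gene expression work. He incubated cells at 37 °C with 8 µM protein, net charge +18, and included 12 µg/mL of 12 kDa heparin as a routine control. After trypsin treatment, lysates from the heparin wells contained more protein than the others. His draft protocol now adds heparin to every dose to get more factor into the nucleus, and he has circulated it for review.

The measurement does not yet support the recipe. Trypsin removes surface protein, but lysates include everything trapped in endosomes.

His mixture contains 12/12 = 1 µM chains, or eight proteins per chain. A chain carrying about 55 negative charges holds roughly 55/18, or three. Such an excess can produce micrometre-sized aggregates and severalfold higher uptake, probably by endocytosis, without any more factor reaching the nucleus.

He should first titrate heparin from zero to 200 µg/mL, with points on both sides of 32 µg/mL, where protein and sites balance. Inhibition is expected from about 100 µg/mL. Lower doses can act in either direction, so they have to be measured.

The aggregate explanation is inferred and needs three checks. He should look for particles by dynamic light scattering in unfiltered mixtures at low and high doses, alongside protein alone. He should compare uptake with and without his dose at 4 °C, expecting inhibition. He should also substitute a 20-residue fragment, expecting neither particles nor a boost.

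Heparin belongs in the protocol only if a nuclear readout, such as target gene induction, also improves.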